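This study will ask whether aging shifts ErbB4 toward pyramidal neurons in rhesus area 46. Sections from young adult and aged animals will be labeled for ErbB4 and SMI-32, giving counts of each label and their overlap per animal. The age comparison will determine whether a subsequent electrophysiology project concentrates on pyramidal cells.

Cell identity will be assessed before age is tested. SMI-32 labels dendrites of certain large multipolar ErbB4 neurons in area 46, so a difference in sparse overlap need not involve pyramidal cells at all. Interneuron identity is probable for these neurons, although atypical or obliquely sectioned excitatory cells have not been excluded.

An observer blind to age will trace double-labeled profiles through confocal stacks, recording whether each has a pyramidal soma and dominant apical dendrite. We adopt this as a feasible criterion without claiming it is the best. Detached processes will remain unclassified.

Additional sections from every animal will be stained for ErbB4 and neurogranin, with a check that the large ErbB4 cells are still detectable. These sections contain different cells, and neurogranin does not cover every principal neuron, so negative findings will be worded as "not detected."

Overlap supported by neither test will be tabulated as multipolar neurons, and disagreements as unresolved. Only overlap supported by both will enter the pyramidal age comparison and guide the choice of recording targets.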